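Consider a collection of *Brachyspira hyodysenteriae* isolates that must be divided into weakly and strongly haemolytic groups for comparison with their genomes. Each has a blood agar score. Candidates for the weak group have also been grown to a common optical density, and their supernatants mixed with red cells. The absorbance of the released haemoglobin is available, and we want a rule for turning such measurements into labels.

Measure each candidate at OD600 0.25 and 0.55, and call it weak only if it falls clearly short of a matched strong reference at both. This rule follows from what the assay observes.

When supernatant is added to washed sheep erythrocytes, the resulting absorbance combines background colour with released haemoglobin. Sterile broth supplies the background and detergent supplies total release. Percentage lysis is therefore:

L = 100 × (sample − broth)/(detergent − broth).

L stops responding when all cells have lysed, so saturating supernatants must be diluted.

Now let d be the density at harvest, and define the gap:

G(d) = L(reference, d) − L(isolate, d).

Strains differ in how activity changes with d. A persistently weak strain has a large gap at both densities. A strain whose activity appears late has a large G(0.25), but its G(0.55) may be zero. The early measurement cannot distinguish them. Replication only estimates G(0.25) more precisely, and both strains can give faint plate zones.

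We must therefore observe the second gap. Harvest independent cultures within about 0.05 of each target, including the reference and a known weak control each time. Optical density depends on medium and instrument, so use pilot growth curves when these differ. Test each gap separately, correct for multiple comparisons, and compare its size with the spread of the controls.

Two clear gaps mean weak. A gap that closes means strong in capacity, flagged as density dependent. An early gap alone means unresolved. Nothing in this reasoning makes 0.55 an endpoint, so continue sampling if lysis is still rising. Neither the mechanism nor the prevalence of late activity is established.

Because known European weak isolates mostly share a core-genome subclade, candidates elsewhere merit the first retests, paired with a subclade member. Only phenotype may change a label, or the genetic comparison becomes circular. Since one misplaced isolate can destroy perfect separation between groups, rerun associations without flagged isolates. Surviving variants may still just track ancestry, and L does not establish whether an isolate causes disease.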